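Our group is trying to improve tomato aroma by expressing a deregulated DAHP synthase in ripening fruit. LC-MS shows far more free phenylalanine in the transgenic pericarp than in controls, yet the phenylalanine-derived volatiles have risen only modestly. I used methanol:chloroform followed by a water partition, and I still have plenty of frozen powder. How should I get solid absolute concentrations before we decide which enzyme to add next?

Re-extract with a pH 10 partition before choosing an enzyme. Your fruit may be accumulating arogenate, which mild acidity converts to phenylalanine. With plain water, expect about half to convert. Controls probably contain little, so the apparent gain could be inflated, and a phenylalanine recovery test would still look fine.

Put 30–40 mg of frozen powder in 400 µL of 2:1 methanol:chloroform with 25 µM norvaline and, ideally, 10 µM ¹⁵N-arogenate. You can make the label from prephenate and ¹⁵N-aspartate using prephenate aminotransferase. Leave the tubes on ice for an hour, then spin at 20,000 × g for 5 minutes at 4 °C.

For every 175 µL of supernatant, add 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol, pH 10. Tomato is acidic, so check that the upper phase stays alkaline. Vortex for 5 minutes, repeat the spin, and freeze-dry up to 250 µL of that phase. Take it up in 100 µL of 80% methanol with 1 mM NaOH.

Run a zwitterionic HILIC column with an acetonitrile/water gradient containing 5 mM ammonium acetate and 0.2% acetic acid. Arogenate converts in the spectrometer too, giving a second, later peak at m/z 164.071 in negative mode. MS/MS will call both phenylalanine, so go by your standard's retention time.

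Next, calculate f = moles of ¹⁵N-phenylalanine at phenylalanine's retention time ÷ moles of ¹⁵N-arogenate added, allowing for aliquots and recovery. It should be 0.05 or less. The false phenylalanine remaining is roughly f times the original arogenate pool, which matters if that pool is large. Estimate the pool using the labelled arogenate's recovery, since norvaline recovers at least twice as well.

The evidence for large errors comes from a little work on Arabidopsis leaves, so compare water and alkaline aliquots to see how much your fruit is affected.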